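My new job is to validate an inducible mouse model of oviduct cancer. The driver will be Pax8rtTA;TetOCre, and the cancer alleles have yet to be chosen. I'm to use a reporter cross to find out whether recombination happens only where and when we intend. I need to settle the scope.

Promoter expression gives me half my tissue list. The other half is wherever our mutations could be dangerous. A quiet oviduct would falsely reassure me, because these mice recombine thymic epithelium without doxycycline. With the RB family inhibitor T121 they develop fatal thymic overgrowth, probably for that reason, and I can't presume other alleles are safe.

So I'll section thymus and oviduct from treated and never-treated reporters, with an epithelial marker and Cre-negative controls. If thymic epithelium lights up, I'll pilot our chosen genotype both ways, measuring breathing and thymus weight against Cre-negative littermates.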